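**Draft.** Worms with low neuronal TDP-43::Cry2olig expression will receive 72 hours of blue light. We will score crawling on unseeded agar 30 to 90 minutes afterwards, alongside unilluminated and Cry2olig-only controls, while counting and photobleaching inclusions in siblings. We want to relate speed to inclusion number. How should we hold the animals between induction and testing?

**Comments.** Any holding period invites the mistake of assuming that what looks stable briefly stays so. Bone ceramics that seem harmless to red cells at one hour can rupture them overnight. Likewise, inclusions still immobile after six dark hours can dissolve at about twelve, with signal eventually mainly nuclear.

Your testing ends at ninety minutes, well inside the expected lifetime, so ordinary dark storage is appropriate. Findings vary across laboratories, but your planned counts already check your strain.

1. Switch off the lamp and box the plates at their growth temperature.
2. Score crawling at 30 to 90 minutes.
3. Compare speeds with the sibling counts as planned.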